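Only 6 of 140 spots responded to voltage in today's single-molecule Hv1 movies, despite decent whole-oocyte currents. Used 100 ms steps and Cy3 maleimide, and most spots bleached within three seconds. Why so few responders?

Most of those spots probably aren't Hv1. Maleimide labels native oocyte proteins and dye sticks to glass, so good currents say little about what you are imaging. I would consider these causes in order.

1. Background labelling dominates. Count spots on identically labelled uninjected oocytes first, since a similar density largely settles it. Preblock with a nonfluorescent maleimide before channels reach the surface, then label after expression and wash thoroughly.

2. Real responses are lost in noise. Three seconds allows few steps, and Cy3 may barely change at your site. Reduce the laser power, add Trolox and a well-buffered oxygen scavenger, and average traces aligned to the steps.

3. The steps are too short. Hv1 can take hundreds of milliseconds or longer to activate, and membrane pressed against glass can charge slowly. Try 0.5 to 1 s steps, opening the shutter just before the first.

Before more single-molecule runs, measure a densely labelled oocyte in the same TIRF setup. A slow response calls for longer steps, and a lagging centre calls for a polymer cushion to keep conductive saline under the membrane. For that, coat clean glass for 30 minutes with polyethylenimine (molecular weight about 750,000, about 8.6 mg/mL in saline, pH 7.4), rinse extensively, and recheck the lag and spot visibility. With no response, try TAMRA maleimide or another site. If background remains overwhelming, add a GFP tag and analyse only colocalised spots.

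Also rerun today's analysis with shuffled step times, because 6 of 140 is about what a 5% false-positive threshold would give by chance.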